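A treatment can change how loudly something reports itself while leaving the thing unchanged.

Yeast biologists judge a gene's activity by linking its control region to a fluorescent protein. Mating pheromone, for unknown reasons, can increase that protein per cell whichever control region is used. A gene that ignores the pheromone then appears to respond.

Cell biologists count damaged compartments in immune cells by watching a protein, galectin-8, gather on them. A fast calcium-binding compound stops it from gathering, so the cells look protected while the damage continues. In both cases, the treatment has altered the exchange rate between the quantity and its signal.

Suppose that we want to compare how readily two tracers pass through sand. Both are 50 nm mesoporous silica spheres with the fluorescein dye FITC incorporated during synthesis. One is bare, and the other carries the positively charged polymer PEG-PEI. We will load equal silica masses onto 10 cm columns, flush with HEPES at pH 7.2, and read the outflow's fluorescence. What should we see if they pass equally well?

The coating under test sits on the same particle as the dye that reports on it. Whenever a treatment can reach the source of a signal, equal amounts need no longer give equal readings. Here the polymer stands where the pheromone or calcium binder stood, and light per particle is the exchange rate. The biological examples err in opposite directions, so they cannot supply the answer. That takes a fact about this material: the coated tracer reads low, and would seem to be stuck in the sand.

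Expect roughly 5 to 20 times less light, and plan on twentyfold for spheres this small. A positive surface might be expected to repel protons and brighten fluorescein, but PEI may instead trap them near the dye, an explanation still unproven. The range rests on limited evidence, so first read both stocks at equal silica concentration. Then bring the outflow samples to 1 M NaOH and rock them overnight to dissolve the silica. Read at 490 nm excitation and 520 nm emission, against standards made from each tracer's own stock and digested alongside.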